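## Feeder cells can hide a hormone's effect

Support cells that stimulate a culture by themselves can mask the treatment being tested. In Matrigel cultures of sorted normal human breast luminal progenitors, irradiated mouse 3T3 fibroblast feeders nearly double the frequency of colony-forming cells without added estradiol. Against that raised baseline, estradiol adds only about 13%, whereas without feeders it roughly doubles the frequency. Adding feeders out of habit therefore makes a substantial response look marginal.

## Test estradiol on progenitors alone

Leave feeders out of the gels and seed densely. The following conditions work for briefly precultured, sorted progenitors, which keep their starting frequency for two weeks without added estradiol.

1. Seed 50,000 cells per well of a 96-well plate containing 50 µL of polymerized, phenol red-free, growth factor-reduced Matrigel.
2. Grow them for seven days in phenol red-free SF7 mammary epithelial medium with 100 µg/mL bovine pituitary extract.
3. Switch for seven days to phenol red-free SF7 containing ethanol vehicle, 10 nM estradiol, or estradiol plus 500 nM fulvestrant, an estrogen receptor antagonist that abolishes the gain.
4. Dissociate the gels and measure colonies per epithelial cell plated in identical colony assays.

Feeders remain appropriate in that final assay, and in the gels when stromal effects are your question.

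## Judge responsiveness with several genes

Give spare gels 48 hours in estrogen-depleted medium, then estradiol or vehicle. Measure PGR, GREB1, H19 and ESR1 together at 24 hours, and consider also sampling on day seven of treatment. This panel is a starting point, as its performance in these feeder-free gels isn't established.

Estradiol usually induces PGR in normal human breast cultures and can also induce GREB1 and TFF1. However, limited evidence from feeder-containing gels shows that H19 and ESR1 can rise at 24 hours while PGR and TFF1 stay flat, for unknown reasons. Do not reject a culture on flat PGR and TFF1 alone.

## Check for masking in your cultures

Results differ between labs, so split one sort into gels with and without 200,000 feeders per well, each given vehicle or estradiol. Keep progenitor numbers equal, because the small response with feeders applies to sparser seeding (20,000–35,000 per well), which may explain part of the gap. A higher vehicle baseline and a smaller estradiol fold change in colony-forming frequency with feeders indicate masking.

Whether the pattern extends to absolute progenitor yield, other fibroblasts or other epithelial populations isn't established, and neither is feeder-free persistence of uncultured or sparsely seeded cells. By default, test estradiol on densely seeded luminal progenitors without feeders.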